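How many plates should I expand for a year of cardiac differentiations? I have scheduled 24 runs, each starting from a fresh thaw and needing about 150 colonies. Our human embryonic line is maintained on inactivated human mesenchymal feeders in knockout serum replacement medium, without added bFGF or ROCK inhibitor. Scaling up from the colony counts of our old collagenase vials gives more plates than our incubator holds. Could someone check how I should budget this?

Your plate budget depends on colonies recovered per harvested well, and your harvest is probably holding that number down. Clumps are the standard choice, but on your feeders without bFGF, Accutase single cells tend to yield more colonies, even with no ROCK inhibitor. Having many more potential founders seems to compensate for their fragility.

There is too little evidence for a dependable multiplier, so measure your own. Harvest matched wells with collagenase and with Accutase, taking the latter to a strained single-cell suspension. Freeze one well per vial by your DMSO routine. Thaw each into triplicate wells of fresh mesenchymal feeders. Resist adding bFGF as insurance, because here it reduces recovery.

At about day 12, count alkaline phosphatase-positive colonies that look undifferentiated. If each recovery well received one twelfth of a vial, yield Y is twelve times the mean count. Round 150/Y up to get vials per run, multiply by 24, and divide by six for six-well plates.

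Add reserves and vials for karyotype and pluripotency testing. Long-term quality after this treatment is unestablished, so try a differentiation early, and remeasure if you change culture systems.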